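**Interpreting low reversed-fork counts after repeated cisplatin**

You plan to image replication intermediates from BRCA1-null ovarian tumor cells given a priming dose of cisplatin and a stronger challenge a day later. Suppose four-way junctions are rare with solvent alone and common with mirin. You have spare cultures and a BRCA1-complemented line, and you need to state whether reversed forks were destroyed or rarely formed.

In primed cells of this kind, mirin restores reversed forks even when DNA fibers show no loss of new DNA. It also leaves fewer than half as many forks with detectable gaps. The rescue therefore cannot answer your question by itself.

1. Put the spare cultures through the same two doses, with and without mirin. Label with IdU just before the challenge and CldU during it, and include an unchallenged reference.

2. Measure IdU length on at least 150–200 two-color fibers for each condition.

3. Go through the micrographs for single-stranded gaps along the daughter arms. Do not count single-stranded DNA at the junction.

4. If tracts are full length without mirin, try scoring reversal in the complemented line, treated identically with and without mirin, and include an unprimed control. If mirin lifts a low count there, rescue does not require defective fork protection. A high count that doesn't move leaves the question unanswered.

State that forks were degraded if tracts shorten and mirin stops the shortening. In any other case, state that reversal is mirin-sensitive and assign no cause.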